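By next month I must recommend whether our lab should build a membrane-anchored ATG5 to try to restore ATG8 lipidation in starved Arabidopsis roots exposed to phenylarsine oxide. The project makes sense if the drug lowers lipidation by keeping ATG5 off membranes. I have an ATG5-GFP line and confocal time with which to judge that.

I should fractionate roots treated just like those I image before recommending any cloning. The drug makes tagged ATG5 look cytosolic in starved roots, yet more of it pellets with crude membranes, so pictures alone could send us after the wrong defect. I will blot whole lysate, supernatant and pellet for ATG5 and compartment markers, and measure lipidated ATG8 on its own gel. If puncta fade without a matching loss from the pellet, I will hand over all the results, call the block unresolved, and advise postponing the construct.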